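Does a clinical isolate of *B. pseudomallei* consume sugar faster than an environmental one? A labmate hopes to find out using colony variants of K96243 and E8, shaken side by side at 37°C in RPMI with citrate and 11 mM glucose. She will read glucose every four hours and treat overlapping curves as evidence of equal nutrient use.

Overlapping curves could hide quite unequal consumption. Both strains leave gluconate in the medium for a time, amounting to some 30–90% of the original glucose according to variant. K96243 does so despite having no annotated glucose dehydrogenase. Her readings would credit the cells with all that unused carbon.

She needs both compounds measured at each sampling, with no variant skipped. Adding their molarities and subtracting the result from the time-zero total gives net consumption. I would approve the plan once the strains are compared on that quantity.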